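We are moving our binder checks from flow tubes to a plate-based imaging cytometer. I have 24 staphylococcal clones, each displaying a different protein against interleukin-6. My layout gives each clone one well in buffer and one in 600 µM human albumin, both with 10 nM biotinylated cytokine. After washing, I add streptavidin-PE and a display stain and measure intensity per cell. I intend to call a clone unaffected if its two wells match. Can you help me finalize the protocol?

Your rule could pass clones that albumin partly blocks, and make others look as though their affinity had improved. Near-physiological albumin can increase the staining of target binders, so matching wells may hide a loss offset by a gain. Non-binders do not share the gain, which makes subtracting them ineffective. Changing the instrument leaves this staining chemistry the same.

1. Add a reference clone that binds interleukin-6 but not albumin, ideally from another scaffold. Put it on every plate at every albumin level. This matters most, because it supplies the baseline. The evidence for the increase is narrow, so you need to measure its size yourself.

2. Include the parental scaffold and a binder of an irrelevant target throughout. Confirm that the display tag does not bind albumin.

3. Keep the cytokine at 10 nM and expand the layout to 0, 10, 100, 200, 400 and 600 µM albumin.

4. Inspect the controls first. Brightening negatives suggest nonspecific staining. Flat negatives with a rise in both reference and candidates indicate an assay effect. A candidate that dims while the reference holds or brightens is probably being competed.

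5. Subtract background and divide by display intensity to obtain S. Calculate R = S(with albumin)/S(buffer), then Q = R(candidate)/R(reference). Clones with Q near one tolerate albumin about as well as the reference. This correction is unvalidated and presumes the same fold enhancement for both, so aim for similar target occupancy and verify it with another reference.

6. Compare declines with occupancy = T/[T + Kt(1 + A/Ka)], where T and A are free cytokine and albumin, and Kt and Ka are their dissociation constants. Tight, mutually exclusive albumin binding will collapse the signal. Binding too weak to detect at a few micromolar can still matter at 600 µM.

7. Describe clones that track the reference as retaining binding. To claim altered affinity, titrate the cytokine and fit each plateau separately, or measure kinetics independently.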